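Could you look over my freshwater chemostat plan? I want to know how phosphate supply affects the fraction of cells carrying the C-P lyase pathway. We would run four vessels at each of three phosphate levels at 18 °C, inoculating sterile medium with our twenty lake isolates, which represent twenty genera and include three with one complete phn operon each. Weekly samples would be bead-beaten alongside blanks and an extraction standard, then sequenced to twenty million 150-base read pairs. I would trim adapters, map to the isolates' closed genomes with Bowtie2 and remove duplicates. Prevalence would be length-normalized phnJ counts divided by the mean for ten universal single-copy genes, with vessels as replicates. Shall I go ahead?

Dividing a functional gene by universal single-copy genes gives a fraction of genomes provided that carriers have one copy, the gene marks the whole pathway, and reads are recovered comparably for both. Those conditions can fail in lake water, but your community meets them well. Each carrier has one complete operon, and every member has a closed genome. With twenty different genera, paired 150-base reads should rarely be misassigned, and swaps between versions of a universal gene would leave its community total unchanged.

Depth also looks sufficient. Assuming genomes of about 4 Mb, you would expect roughly 4,000 phnJ read pairs if every cell were a carrier, and about 40 at one percent prevalence. Duplicate removal could discard some real fragments from a dominant isolate, but both ends must coincide, so the loss should be slight.

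Genome fractions can depart from cell fractions because growing cells have extra copies of genes near the replication origin, and some taxa keep several chromosomes. A common dilution rate holds steady-state growth equal across treatments, so I would expect the replication effect to be modest. I am less sure about chromosome number, though it is unlikely to mimic a substantial change in which isolates dominate. Unequal lysis is reasonably covered by bead-beating and your extraction standard, and using vessels as replicates avoids counting weekly samples as independent.

Yes, go ahead as planned.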